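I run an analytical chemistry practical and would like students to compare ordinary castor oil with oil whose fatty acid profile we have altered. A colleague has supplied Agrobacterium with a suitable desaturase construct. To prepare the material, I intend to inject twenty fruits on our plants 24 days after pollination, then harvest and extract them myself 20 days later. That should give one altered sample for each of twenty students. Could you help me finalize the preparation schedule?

Pollinate sixteen days earlier so that you can inject at about 40 days and keep your class date. Although treating younger seeds gets ahead of oil deposition, injection at 20–30 days makes nearly all abort before your harvest. Day 40 combines tolerable survival with the fastest oil production. Keep the suspension dilute, at optical density 0.2, and give each seed a second puncture to relieve pressure. You will still lose around 50–60%, so twenty samples require at least fifty fruits, and more if some survivors lack expression. Rehearse once, since timing varies with growing conditions.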